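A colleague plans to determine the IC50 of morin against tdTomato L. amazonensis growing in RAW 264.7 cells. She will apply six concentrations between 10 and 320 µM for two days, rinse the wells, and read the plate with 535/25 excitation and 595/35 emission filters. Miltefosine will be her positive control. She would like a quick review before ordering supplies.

Each reading will be the sum of light from the parasites and background from everything else in the well. In this system, morin raises that background from about 75 µM, which takes in the upper part of her series. Parasites can dwindle while the signal holds steady or climbs, leaving no IC50 to fit. She should not rely on rinsing or subtracting blanks, since the little evidence available says neither works. A good miltefosine curve cannot vouch for morin.

I recommend running the series on chamber slides, including untreated infected cultures. After Diff-Quik staining, she should score 200–500 macrophages in each culture and calculate an index, percent infected × amastigotes per infected macrophage. Nonlinear regression of 100 × (1 − treated index/control index) against dose then gives the IC50. A two-day macrophage toxicity assay supplies the selectivity, CC50/IC50.

To keep any low-dose fluorescence, she must show that uninfected cells given those doses, and handled identically, gain no appreciable signal over vehicle compared with the parasite signal. She should order slides and stain, and report the counted IC50.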